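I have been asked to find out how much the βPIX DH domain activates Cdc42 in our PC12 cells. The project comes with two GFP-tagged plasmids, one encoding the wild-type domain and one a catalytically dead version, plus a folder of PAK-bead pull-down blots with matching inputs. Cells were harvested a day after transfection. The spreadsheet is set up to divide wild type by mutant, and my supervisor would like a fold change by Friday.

I should add GFP-only cells and measure both fragments against them. The DH domain is also where active non-muscle myosin II binds and suppresses Dbl-family GEFs. A dead copy can therefore raise Cdc42-GTP, apparently by occupying myosin and freeing the cell's own GEFs. If both fragments do that, the spreadsheet will return a ratio near one despite real activation.

For each fragment, I will calculate (pulled-down Cdc42 / total Cdc42) and divide by that ratio for GFP alone. Expression, harvest time and nerve growth factor exposure must match, since the growth factor itself briefly separates βPIX from myosin. Similar increases would point to a noncatalytic effect.

Next I will immunoprecipitate endogenous βPIX, using an antibody directed outside the DH domain, and blot for myosin IIB. Less myosin per unit of βPIX would fit displacement. Because active Cdc42 can also break up the complex, I will see whether the loss persists with dominant negative PAK1.

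The evidence is thin and labs disagree, so I need these checks in our own cells before I call the mutant either inert or activating.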